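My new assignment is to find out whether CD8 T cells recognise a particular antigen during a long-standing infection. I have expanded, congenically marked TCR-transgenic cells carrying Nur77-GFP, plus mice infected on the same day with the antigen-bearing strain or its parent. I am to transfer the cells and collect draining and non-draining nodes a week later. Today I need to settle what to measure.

GFP alone could give me a false negative, since expanded cells may look equally bright in both infections by then. I will therefore add CellTrace Violet just before transfer and base my answer on division.

In each node, I will calculate the percentage of congenic donors whose dye has fallen to the level of unlabelled host CD8 cells. My evidence for recognition will be a repeatable excess over the same node type in parental-infected mice. Non-draining nodes cannot supply that baseline, because they may be equally positive even where microbial DNA is scarce.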